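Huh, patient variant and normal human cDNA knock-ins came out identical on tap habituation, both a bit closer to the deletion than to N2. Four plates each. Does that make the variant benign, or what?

No, it's inconclusive for now. Your normal human cDNA rescues less than halfway at best, leaving little room for a variant to look worse, and four plates could easily miss a difference.

1. Check first whether the normal knock-in reliably beats the deletion. Run all four strains together, blind and age matched, with about four to six plates each on three days. Treat plates as the replicates and account for day.
2. Look at response probability, distance and duration separately, for both initial response and habituation. One may show much clearer rescue, so choose it using only the controls, then test the variant on fresh data.
3. If rescue remains weak, suspect low expression first. Check RNA and protein, then consider codon optimization and synthetic introns. A cDNA between the native promoter and 3' UTR can act like a null even when transcribed. If that's your design and the UTR's regulation isn't essential, try native promoter, GFP::T2A, cDNA and unc-54 3' UTR, leaving the selection cassette downstream. This may not suit every gene, so confirm rescue before remaking the variant. If protein expression is fine, try another human isoform or another phenotype of the deletion.
4. Once rescue is solid, add a known pathogenic missense variant and a known benign one, ideally with two independent lines each, to show that the assay separates them.

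If your variant still matches the reference, with a confidence interval narrow enough to exclude a meaningful loss, you can call it functionally normal in this assay. That supports a benign classification alongside population and family data, but a cDNA knock-in won't reveal splicing defects or functions specific to humans.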